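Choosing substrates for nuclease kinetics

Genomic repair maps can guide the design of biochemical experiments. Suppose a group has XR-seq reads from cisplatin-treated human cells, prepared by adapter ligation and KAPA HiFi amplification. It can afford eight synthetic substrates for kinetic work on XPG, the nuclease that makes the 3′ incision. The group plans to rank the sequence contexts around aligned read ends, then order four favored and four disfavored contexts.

The ranking is useful only if read ends represent cuts. A fragment lacking its 3′ adapter can still amplify when the primer binds insert bases resembling the adapter's beginning. Those bases are trimmed, shifting the end toward the lesion and placing them in the downstream flank. The top-ranked substrates could thus reflect primer annealing.

Before ranking, retrieve the three genomic bases following each read in its own orientation. At each length, calculate enrichment as the fraction matching the adapter's first three bases divided by the product of their background frequencies. Affected short reads can show tenfold enrichment or more. Without enrichment, no filter is needed.

Otherwise, remove matching reads across all lengths, apply the same rule to background sites, and rank the remainder. This sacrifices about 1–2% of genuine cuts. The excluded context is now unmeasured and must not be ordered as a disfavored substrate. Keep reads matching only two bases, but distrust adapter-like winners.

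Mispriming cannot be proved for individual reads, and cytosine deamination cannot locate cisplatin adducts as a check. Scrutinize any strong surviving motif before buying substrates.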